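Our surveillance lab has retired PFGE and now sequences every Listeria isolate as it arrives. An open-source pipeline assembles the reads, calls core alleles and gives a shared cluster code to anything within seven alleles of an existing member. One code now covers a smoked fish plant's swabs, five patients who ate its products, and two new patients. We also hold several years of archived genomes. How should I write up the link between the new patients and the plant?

Treat the code as a list of candidates. Your pipeline groups by raw distance, and a relative from another producer can sit nearer to the plant's isolates than those sit to one another. Redrawing the cluster with UPGMA leaves that risk in place.

1. Export the assembly-based profiles, including plenty from the plant. Add close archived isolates with known unrelated sources, and an outgroup.
2. Count differences at loci called in both members of each pair.
3. Run neighbor joining, which lets branches evolve at different speeds, and root on the outgroup.
4. Provisionally link each new patient only if the isolate lies within the clade of plant swabs and exposed patients.
5. Always confirm by whole-genome MLST or a SNP phylogeny. Read the branching there too, because SNP distances can also overlap.
6. Examine the reads behind conflicting placements, and obtain food histories before naming the plant.

These choices have had little testing, and your caller may behave differently. Check that it leaves the unrelated archive isolates outside the clade.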